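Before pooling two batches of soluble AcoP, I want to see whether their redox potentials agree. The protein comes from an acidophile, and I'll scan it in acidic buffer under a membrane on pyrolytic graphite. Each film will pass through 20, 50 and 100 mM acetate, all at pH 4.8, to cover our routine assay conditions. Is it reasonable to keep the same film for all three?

That is reasonable. AcoP's direct signal on graphite largely vanishes at pH 3.5 or below, even though the dissolved protein remains folded. Your buffers all sit at 4.8, where this pairing gives a wave, so that problem does not enter into your comparison.

Let each buffer equilibrate through the membrane, wait for steady scans and average the two peak potentials. Use the same order, temperature and scan rate for both batches, with replicate films. Reuse each film as planned, and pool the batches if their midpoints agree within the replicate scatter.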